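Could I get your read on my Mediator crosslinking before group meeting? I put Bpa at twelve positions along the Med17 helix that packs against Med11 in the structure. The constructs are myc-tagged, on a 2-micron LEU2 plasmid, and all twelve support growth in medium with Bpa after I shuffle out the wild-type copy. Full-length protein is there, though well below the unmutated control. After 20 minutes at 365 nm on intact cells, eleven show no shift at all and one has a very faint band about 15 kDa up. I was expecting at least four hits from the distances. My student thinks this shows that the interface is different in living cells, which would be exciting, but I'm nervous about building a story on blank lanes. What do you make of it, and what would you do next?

I think you're right to be nervous. Without a positive control, these blanks can't show that the interface differs. My best bet is that you're at the detection limit, and the faint band is real, since 15 kDa is about right for Med11.

Sensitivity comes first because Med17 is scarce, your mutants are scarcer, and often only a few percent crosslinks. Tag Med11 with HA, immunoprecipitate Med17-myc from 50 to 100 OD units, and blot for HA, with no-UV and unmutated controls. An adduct is much easier to see there than just above a strong Med17 band.

Meanwhile, check your plasmid sequence about 460 bp upstream of LEU2 for a leucine tRNA gene, often unannotated. In pESC-LEU it can sharply reduce Bpa incorporation, and it may in other 2-micron vectors. If it's there, delete it, sparing the LEU2 promoter, and compare your faint site on both backbones. Also confirm that growth requires Bpa, since readthrough from a 2-micron plasmid could supply Med17 that can't crosslink.

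Next is UV dose. Try 10, 30 and 60 minutes on your faint site, with cells in a thin, chilled layer close to the lamp. Include a Bpa mutant known to crosslink, in any protein, on a proven backbone. If that fails too, suspect the irradiation.

If those check out, consider geometry. Bpa needs very close contact and favours methionine, so distances overpredict hits. Try positions at the rim of the interface, or put Bpa in Med11. A difference in cells would become credible if the same sites crosslinked in purified Mediator but not in vivo.

For group meeting, I'd present it as twelve viable mutants and one candidate Med11 crosslink.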